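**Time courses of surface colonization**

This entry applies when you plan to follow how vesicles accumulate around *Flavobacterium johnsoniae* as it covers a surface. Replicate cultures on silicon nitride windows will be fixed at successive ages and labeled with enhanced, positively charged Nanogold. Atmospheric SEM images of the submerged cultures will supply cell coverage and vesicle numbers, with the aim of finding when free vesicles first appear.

Gold labeling shows this organism's cells and filaments well while leaving released vesicles indistinct. An apparently empty time point therefore cannot date the onset of shedding. Add the complete modified NCMIR counterstain.

1. Use a fume hood, because the reagents are toxic. Rinse with double-distilled water between treatments to limit carryover.
2. After enhancement, wash in 0.15 M cacodylate, 2 mM calcium chloride, pH 7.4. Add 2% osmium tetroxide and 1.5% potassium ferricyanide in this buffer for 20 minutes.
3. Continue through filtered 1% thiocarbohydrazide for 20 minutes, 2% aqueous osmium tetroxide for 30 minutes, 2% uranyl acetate overnight at 4 °C, and 0.4% lead citrate for 2 minutes. Omit nothing, because the whole sequence is what is known to work.
4. Image under glucose solution, which scavenges radicals.
5. Compare a vesicle-rich strain with and without counterstain to confirm detection, and stain uninoculated medium to expose precipitates. If either check fails, use negative-stain TEM.
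6. Report vesicles per cell and per area, since coverage changes. Date their appearance near the window from counterstained samples.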